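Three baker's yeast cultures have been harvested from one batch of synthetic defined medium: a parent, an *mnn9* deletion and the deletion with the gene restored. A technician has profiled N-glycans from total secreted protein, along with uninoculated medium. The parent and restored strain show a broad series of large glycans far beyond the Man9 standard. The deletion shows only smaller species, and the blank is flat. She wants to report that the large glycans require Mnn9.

A deletion can remove only what the parent was making. The largest loss you can observe thus equals the parent's signal minus whatever the medium contributes.

When that quantity is zero, the comparison is uninformative. This happens with Och1 in *Aspergillus fumigatus*, whose products are detectable in Sabouraud broth but not in minimal medium. Such a case calls for parallel media and a constitutively expressing strain.

Here the parent displays the large glycans in the very medium used for the comparison. The pathway is running, so the ordinary reasoning applies:

1. The flat blank shows that the large glycans come from the yeast.
2. Their absence from the deletion links them to the mutation.
3. Their return with the restored gene attributes the loss to *MNN9* itself.

She can keep the defined medium and report the large glycans as Mnn9-dependent without growing further cultures. If she also wants to describe their composition and linkages, she should add mass spectrometry and mannosidase digestion, because position on a trace cannot establish those.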